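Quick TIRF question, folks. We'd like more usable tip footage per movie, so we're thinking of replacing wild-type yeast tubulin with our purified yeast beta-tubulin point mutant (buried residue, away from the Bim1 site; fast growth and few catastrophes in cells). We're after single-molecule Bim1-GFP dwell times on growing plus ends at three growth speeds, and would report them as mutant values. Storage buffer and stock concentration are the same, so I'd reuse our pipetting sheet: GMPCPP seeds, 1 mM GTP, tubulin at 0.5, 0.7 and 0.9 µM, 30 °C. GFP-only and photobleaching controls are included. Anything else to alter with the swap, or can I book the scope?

The camera records how long a GFP spot stays near a microtubule end. Reading that as Bim1 dwell time at three growth speeds requires single molecules on identifiable tips, with the three tubulin concentrations producing distinct, steady growth rates.

The controls address bleaching and nonspecific GFP sticking. A buried mutation could alter Bim1 binding through lattice conformation, but the results will be reported as mutant values, so equivalence to wild type is not being claimed. Matching buffer and stock concentration means the sheet will deliver the intended mixtures.

But will those mixtures behave as before? The range of 0.5 to 0.9 µM suits wild-type yeast tubulin because it supports growth from seeds with little assembly elsewhere. That window belongs to the protein. Fast growth and rare catastrophes suggest that the mutant forms a more stable polymer, which may nucleate spontaneously at lower concentrations. Behaviour in cells cannot establish this, since regulators contribute there, but it makes the old range a real risk.

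What would happen above the mutant's window? Microtubules would form in solution, possibly while the mixture warms, and rarely disassemble. They would consume free tubulin, bind Bim1-GFP and clutter the field. Growth could slow during a movie, and the three conditions could converge on similar speeds. Measuring speeds from kymographs would expose that afterwards without restoring the missing range. Much of the stray polymer could also float above the evanescent field, so a clean surface would be incomplete reassurance.

Book the scope, but give the first session to a mutant titration in the full imaging mixture at 30 °C, from about 0.1 µM up to 0.9 µM, following seeded growth for a full movie length and looking above the surface for unseeded microtubules. If the original concentrations stay clean and give three steady, separated speeds, keep the sheet. Otherwise, rewrite it around three concentrations that support seeded growth below the onset of spontaneous nucleation, and collect the dwell times there.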